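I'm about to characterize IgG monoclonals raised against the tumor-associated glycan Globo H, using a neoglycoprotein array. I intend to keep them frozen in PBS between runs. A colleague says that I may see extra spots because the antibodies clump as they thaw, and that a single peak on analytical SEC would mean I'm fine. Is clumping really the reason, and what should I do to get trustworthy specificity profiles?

Aggregation is one possible explanation, as are partial unfolding and acidification during freezing, but none has been shown to be the cause. The effect itself is real. IgG frozen in plain PBS can pick up convincing, selective-looking signals that increase cycle by cycle. This happens even with a normal SEC trace, so a single peak won't clear your samples.

You can reduce it without knowing the mechanism. Keep a little of each antibody unfrozen, and stabilize the rest before it ever freezes. Use either 25 µL of 1 M trehalose per 100 µL of antibody or 20 µL of 10% BSA per 180 µL. Pick trehalose if you plan to label the antibodies. Recalculate concentrations and store one-use portions at −80 °C.

Then judge quality on the array, comparing thawed and unfrozen material. Watch DNP-BSA and the α2-8, α2-4-linked Kdo trisaccharide, particularly if related glycans stay dark. If new signals appear despite the stabilizer, change to the other one or work unfrozen. Report Globo H specificity and cross-reactivity from binding that the unfrozen antibody also shows.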